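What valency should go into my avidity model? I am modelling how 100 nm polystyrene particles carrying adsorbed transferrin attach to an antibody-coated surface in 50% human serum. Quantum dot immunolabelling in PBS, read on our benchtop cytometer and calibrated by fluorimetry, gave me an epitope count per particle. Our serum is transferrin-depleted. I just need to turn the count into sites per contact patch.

Most people would multiply the PBS count by the fraction of the surface in contact. That could overstate valency ten- to twentyfold. Depletion removes competing transferrin, but other serum proteins probably still screen the surface, leaving roughly 5–10% of the count accessible.

Get the count in your serum first. Start near 10¹² particles/mL and hold that constant, so each event sums enough particles to clear the noise. Titrate probe in PBS and depleted serum for an hour at 37 °C with agitation, then read without washing. Subtract probe-only backgrounds, fit Hill curves and convert the plateaus using a calibration at identical settings. Sites per patch then equal the serum count times patch area divided by particle area.

Check the cause too. Serum-exposed particles that label normally after washing have kept their epitopes, while prelabelled particles that stay bright in serum exclude quenching. Assay leftover transferrin to exclude competition.

The rough factor rests on few systems, so model your measured value. It may leave less than one site per patch.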